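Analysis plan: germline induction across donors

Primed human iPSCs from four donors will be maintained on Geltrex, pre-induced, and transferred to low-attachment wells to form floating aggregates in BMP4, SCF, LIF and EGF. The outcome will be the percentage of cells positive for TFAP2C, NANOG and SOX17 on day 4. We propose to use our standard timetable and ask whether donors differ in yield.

Induction here takes place in floating aggregates supplied with cytokines, and Geltrex serves only as a maintenance coat. Scheduling becomes a concern when attached cells are differentiated under a matrix overlay without BMP4. There, an overlay at 2 hours gives germ cell-like cells by day 3, while next-day cultures lack them on day 5. Our aggregates receive no overlay, so there is no such step to bring forward. We will keep the standard timetable and compare the day 4 triple-positive percentages between donors.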